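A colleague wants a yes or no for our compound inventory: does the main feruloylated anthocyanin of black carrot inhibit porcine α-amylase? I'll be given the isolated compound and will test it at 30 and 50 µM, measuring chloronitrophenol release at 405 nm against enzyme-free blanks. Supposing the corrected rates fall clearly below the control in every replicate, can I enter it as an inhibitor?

Rates like these come from the enzyme freeing a yellow product, so that absorbance climbs more gently when less product is released each minute. The anthocyanin adds some absorbance of its own, which is what the blank is for.

I'd hesitate if a plant pigment preparation left the rate unchanged or raised it. Black carrot extract and several of its purified anthocyanins do that, although the extract and at least one of those isolates inhibit by calorimetry at a higher dose. Labs don't all find the same thing, so with that sort of result I'd check product standards in my own preparation and measure the reaction by heat.

Here, though, the rates would be clearly lower, and the material is the main feruloylated compound on its own. That compound inhibits by both absorbance and calorimetry. Nobody is asking me to rank it against other preparations, either. The ordinary assay answers the question.

First I'll verify the stock concentration and let the compound stand for an hour at assay pH. I'll go no higher than the planned 50 µM, given its absorbance at 405 nm. Next I'll set up replicate reactions at both doses, together with uninhibited controls containing the same enzyme, substrate, buffer and solvent. Each dose gets its own enzyme-free blank. Once everything is at assay temperature, I'll start the reactions and fit the early, linear part of each trace.

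After subtracting the matching blank slopes, I'll calculate percent inhibition as 100 × (1 − sample rate/control rate). I'll record the doses, the conditions and the spread among replicates beside the answer, so that my colleague can see what it rests on.

With rates clearly below the control, I have no reason to book the calorimeter. I'll enter the compound as an α-amylase inhibitor.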